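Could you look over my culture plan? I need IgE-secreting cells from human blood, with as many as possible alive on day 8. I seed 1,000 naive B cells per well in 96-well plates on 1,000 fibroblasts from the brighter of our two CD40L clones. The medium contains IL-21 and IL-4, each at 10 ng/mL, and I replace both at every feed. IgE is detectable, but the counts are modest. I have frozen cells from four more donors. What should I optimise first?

You are pairing a continuous supply of IL-4 with your brightest feeder. When IL-21 is present, even 1 ng/mL IL-4 can reduce survival and yield, and strong CD40L expression worsens the loss. Adding more stimulation could therefore cost you cells. Since you need IL-4 for IgE, aim to limit that cost.

1. Start with about 4,000 of the dimmer feeders per well. Feeder number and expression per cell act separately, and sparse dim feeders can cost you half the harvest.
2. Keep IL-21 at 10 ng/mL. Give IL-4 only at seeding, titrating upward from 0.1 ng/mL, and replenish just IL-21.
3. In three donors, cross both clones with 1,000 or 4,000 feeders and zero or 1 ng/mL IL-4. Replicate and randomise the wells. The zero wells matter because all positive doses may carry a penalty.
4. On day 8, measure absolute live B-cell counts, viability and IgE.
5. Code each factor as −1 or +1, fit main effects and interactions, and drop unsupported terms. For IL-4 (A) and expression (B), use y = b0 + b1·A + b2·B + b12·A·B. Choosing the brighter clone changes the response by 2(b2 + b12·A), and a negative b12 indicates antagonism.
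6. Plot every well, coloured by clone, in separate panels with and without IL-4.
7. Refine IL-4, IL-21 and feeder number in a three-level Box–Behnken design with squared terms. Confirm the recipe in your remaining donor and in fresh donations.

Expect the dim clone to do better over the first week, although bright feeders may catch up in IgE secretion by days 11–14. The evidence covers few feeder lines and says little about donor variation, so let your own plates settle the ranking.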